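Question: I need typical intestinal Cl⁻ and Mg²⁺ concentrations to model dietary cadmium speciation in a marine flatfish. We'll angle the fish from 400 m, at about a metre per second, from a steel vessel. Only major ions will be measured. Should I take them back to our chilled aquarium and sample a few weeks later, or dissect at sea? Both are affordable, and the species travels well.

Best answer: Metal contamination from the ship would be the standard objection, but you aren't measuring trace metals. What matters is that the sample rides up inside an unsealed container, the fish. Water forced into such a container changes its contents in transit, so the freshest sample needn't be the most natural.

Added seawater would give you too much anterior Cl⁻ and too little Mg²⁺. Your model would then overstate chloride complexation of cadmium, and suggest that it declines along the gut as salt is absorbed.

Use the aquarium, because a few minutes' ascent apparently pushes seawater into the intestine even in fish lacking a swim bladder. Transfer them at once to aerated seawater at bottom temperature. Spread sampling from about nine days onwards to confirm steady values, with no food or disturbance for the final four days. Dissect a few at sea as a capture-affected comparison, noting gut contents since feeding will differ. Feed the model with values from recovered fish whose gut and plasma osmolalities nearly match.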